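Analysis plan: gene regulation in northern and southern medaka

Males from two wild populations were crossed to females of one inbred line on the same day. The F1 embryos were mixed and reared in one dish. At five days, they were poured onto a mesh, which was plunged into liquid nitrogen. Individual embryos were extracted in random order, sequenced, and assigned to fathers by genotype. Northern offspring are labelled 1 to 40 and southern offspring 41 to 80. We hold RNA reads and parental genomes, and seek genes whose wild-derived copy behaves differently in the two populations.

The first decision is whether the model needs a term for sampling order. It does when living material is collected over a stretch of time, because alleles can react unequally to changing conditions, and populations taken consecutively are then confounded. These embryos shared one dish and were frozen in one plunge. Their labels do not represent a collection sequence. We will therefore make the standard comparison, with no order term and no new collection.

1. We will call SNPs from parental DNA and phase them against the inbred line, so that informative reads can be assigned to the wild or inbred copy.

2. We will swap the alleles in reads that overlap SNPs, remap them, and discard those whose placement changes.

3. In each embryo, we will retain SNPs with both alleles observed, at least ten reads, and an absolute log2 ratio below two. This sacrifices some real, extreme imbalance. Each assignable read will count once per gene.

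4. To validate the counting, we will confirm that each embryo's log ratios are roughly symmetric about zero, that variation exceeds counting noise, and that siblings agree most closely where they inherited the same haplotype.

5. For each gene, we will fit log2(wild count/inbred count) = population, with precision weights and a random effect for father, since siblings are not independent representatives of their population.

6. We will control the false discovery rate at 5% and report effect sizes, confidence intervals and the number of informative families for each gene.

Genes that pass will be read as evidence of cis-regulatory divergence in whole embryos at this age and under these rearing conditions. Whether those differences are adaptive is a separate question that will need further evidence.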